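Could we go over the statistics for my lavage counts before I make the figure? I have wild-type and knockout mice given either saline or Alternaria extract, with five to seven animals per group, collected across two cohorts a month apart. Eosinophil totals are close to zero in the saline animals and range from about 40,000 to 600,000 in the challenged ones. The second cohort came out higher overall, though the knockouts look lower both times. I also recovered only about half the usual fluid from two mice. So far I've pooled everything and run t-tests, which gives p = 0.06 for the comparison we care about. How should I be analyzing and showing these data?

I'd analyze log-transformed counts with cohort in the model. Your counts span fifteenfold, and pooling treats the cohort shift as noise, which can obscure a consistent genotype effect.

Assuming the key comparison is challenged knockout versus challenged wild-type, fit those animals with log10(eosinophils) ~ genotype + cohort in R, or use a main-effects two-way ANOVA in Prism. Back-transform the genotype difference to report a ratio of geometric means with its 95% confidence interval. Check the residual plot and whether the ratio looks similar in each cohort. If the residuals look poor, use a permutation test that shuffles genotypes within cohorts.

Show the saline animals, but leave them out of that model, because near-zero counts behave badly on a log scale. If you need to claim that genotype changes the fold response to challenge, test the genotype by treatment interaction in a negative binomial model that includes cohort, though expect little power.

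Decide on the two low-recovery mice using technical grounds alone. A recorded leak or misplaced cannula justifies exclusion. Otherwise, keep them and also report the result without them. Don't simply double their counts, since cell recovery isn't proportional to volume. Eosinophil percentage is a useful cross-check because it depends less on recovery.

For the figure, plot every mouse across the four groups on a log axis, with different symbols for cohorts and geometric means with 95% intervals for the challenged groups. Put zeros on a labeled floor and mark the two poor lavages. Give the group sizes, model, ratio and exact p-value in the legend.

Commit to this analysis before running it, and mention that it replaced the pooled test. If the interval still includes one, the reduction is suggestive but unresolved. To settle it, size a new experiment from your log-scale standard deviation, balance genotypes and sexes, and set a minimum fluid recovery beforehand.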